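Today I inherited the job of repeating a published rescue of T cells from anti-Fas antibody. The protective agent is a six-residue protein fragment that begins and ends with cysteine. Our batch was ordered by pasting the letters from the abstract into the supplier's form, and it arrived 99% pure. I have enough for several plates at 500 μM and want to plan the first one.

Most people would go straight to 500 μM plus antibody. But our order probably produced free ends, and abstracts often omit caps. Uncapped, this peptide could kill the cells I want to rescue. I will compare the certificate with the full methods, and if it shows H- and -OH, I will reorder with Ac- and -NH2. Evidence for the toxicity is thin, so I will titrate both forms alone from 10 to 600 μM, expecting damage from ours at the top. Only doses leaving about 90% of untreated viability or more will go into rescue experiments.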